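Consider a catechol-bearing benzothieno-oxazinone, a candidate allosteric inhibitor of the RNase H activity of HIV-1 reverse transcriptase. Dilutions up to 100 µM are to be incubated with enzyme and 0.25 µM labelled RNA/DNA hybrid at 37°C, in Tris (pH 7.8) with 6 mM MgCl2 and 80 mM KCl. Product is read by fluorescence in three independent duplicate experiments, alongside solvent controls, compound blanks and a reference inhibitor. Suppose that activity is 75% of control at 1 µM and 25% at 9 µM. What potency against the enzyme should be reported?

The two readings can first be checked against a simple inhibition curve, in which fractional activity equals 1/(1 + [I]/IC50). An activity of 75% at 1 µM gives an IC50 of 3 µM, and 25% at 9 µM gives the same value. The ninefold concentration span between these points corresponds to a Hill slope of 1.

Catechols can bind metals, and RNase H needs magnesium, so depletion of the cofactor deserves consideration. However, the buffer contains 6 mM magnesium, a 2,000-fold excess over the compound at its midpoint. Even if each molecule bound one ion, 9 µM compound would remove only 0.15% of it, and 100 µM less than 2%. A 75% loss of activity would require removal of most of the magnesium, so depletion cannot explain the result. Binding to the metal ions within the active site is a separate possibility, but that would be real enzyme inhibition, affecting the mechanism assigned rather than the measured potency.

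Optical interference is the other consideration. Compound blanks account for intrinsic fluorescence, though not for absorption or quenching of the product's signal. Losing half of that signal at 3 µM would require exceptionally strong absorption at the assay wavelengths or tight association with the labelled product. Neither is likely for a small molecule of this kind, and nothing in the readings suggests it.

The potency to report is an IC50 of about 3 µM against HIV-1 RNase H activity, with the final value and its uncertainty taken from fits to the full dilution series. The conditions should accompany it: 0.25 µM hybrid, 6 mM MgCl2, 80 mM KCl, pH 7.8 and 37°C. This value is not a Ki, and it does not by itself establish an allosteric binding site.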